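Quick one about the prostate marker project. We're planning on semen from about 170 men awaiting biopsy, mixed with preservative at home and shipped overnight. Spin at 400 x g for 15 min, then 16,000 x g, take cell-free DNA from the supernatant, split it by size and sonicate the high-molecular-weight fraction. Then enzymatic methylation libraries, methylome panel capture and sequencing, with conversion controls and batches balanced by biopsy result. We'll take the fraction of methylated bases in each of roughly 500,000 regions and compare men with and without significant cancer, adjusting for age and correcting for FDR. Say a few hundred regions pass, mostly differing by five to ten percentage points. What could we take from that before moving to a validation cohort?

The detail I'd watch is where the DNA comes from. Seminal cell-free DNA is a mixture from germ cells, prostate, seminal vesicles, epididymis and leukocytes, with any tumour probably contributing a small share. Your spins remove intact cells but leave the DNA they have already released, so each regional average reflects that mixture.

This could easily account for effects of your size. Germ cells and somatic cells differ by 80 percentage points or more at many regions. As a rough illustration, a ten-point shift in the germ-cell share would move those regions by eight points, with no tumour DNA present. One shift could produce hundreds of hits at once.

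Random variation in the mixture would mostly cost you power. To generate hits beyond chance, it has to track biopsy result, and that is plausible here. Men without significant cancer often reach biopsy because benign enlargement or inflammation has raised their PSA, which could change the prostate and leukocyte contributions. Vasectomy largely removes the testicular and epididymal contribution, so an imbalance there matters too. Age adjustment and balanced batches won't fix this, and FDR correction will pass a real composition difference.

You would therefore have candidate regions associated with biopsy result, but couldn't yet call them cancer-derived methylation. They might even replicate in a similar cohort for the same indirect reason.

Before validation, estimate each sample's composition using reference methylomes for sperm, prostate epithelium, leukocytes and other available tissues, separately for each size fraction you sequence. Refit with those proportions and vasectomy status, and record prostate volume and abstinence time. Then check whether the surviving regions change in the same direction in tumour versus benign prostate tissue, and whether individual reads carry tumour-like patterns. I'd take those forward first. Hits that vanish on adjustment could still be predictive, but should be tested as composition markers against PSA and MRI.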